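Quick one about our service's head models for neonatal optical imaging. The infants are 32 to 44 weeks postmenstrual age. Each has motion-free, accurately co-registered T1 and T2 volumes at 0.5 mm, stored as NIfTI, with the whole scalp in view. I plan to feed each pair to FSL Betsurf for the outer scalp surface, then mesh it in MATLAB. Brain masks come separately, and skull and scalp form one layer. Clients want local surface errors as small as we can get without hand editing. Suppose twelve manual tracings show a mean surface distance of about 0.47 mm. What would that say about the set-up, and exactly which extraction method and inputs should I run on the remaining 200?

Start with what the two surfaces have in common. The tracing and the automatic result come from the same scans, so both inherit any blurring or displacement of the skin edge. With 0.5 mm voxels, a distance of 0.47 mm means they agree to about one voxel on average. That is respectable, but it does not establish a resolution limit. A surface that is 0.3 mm out over nine tenths of the head and 2 mm out elsewhere gives exactly that mean.

Now consider how they differ. A person follows the visible edge, whereas Betsurf searches outward from a brain mesh, interprets intensity profiles using assumptions suited to adults, and fits a smooth surface. A newborn's thin skull and scalp suit those assumptions poorly, and smoothing can round off real contours. Motion, misregistration and cropping are already excluded, so the method itself is a plausible source of avoidable error.

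Does your model need what Betsurf offers? The T2 mainly helps to separate the skull boundaries, but you merge skull with scalp and already have brain masks. You only need to tell head from air. On T1, bright fat just beneath thin skin makes that a good job for a threshold, which follows the edge voxel by voxel. Dark bone leaves internal gaps, but these can be filled, and detached specks are easily discarded. Uneven brightness could shift the edge, so it needs correcting first.

Read 0.47 mm as a sound set-up with local accuracy still unproven. For the 200, use bias-corrected T1 alone: apply Otsu thresholding, add the brain mask, close small gaps, fill holes, keep the largest component and mesh with minimal smoothing. I am moderately confident this will beat Betsurf locally. Map its errors against your twelve tracings so that clients know the worst regions.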